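A membrane disc ten nanometres wide holds only about four rings of lipid around a small protein. That protein can markedly raise the pressure at which the lipids gel, probably by keeping its neighbours disordered, so an empty-disc phase diagram predicts gel too early. Boundaries drawn for one system make a different system seem more familiar than it is.

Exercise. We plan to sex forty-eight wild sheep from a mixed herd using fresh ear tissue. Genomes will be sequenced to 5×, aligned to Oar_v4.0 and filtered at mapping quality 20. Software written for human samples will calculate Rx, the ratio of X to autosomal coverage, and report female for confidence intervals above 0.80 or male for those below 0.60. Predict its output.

Solution. Here too, dividing lines are being carried away from the system that defined them. The human thresholds are the empty-disc diagram, and the sheep data are the loaded discs. No mechanism is shared, so the comparison only warns that the lines may be misplaced. The particular fact to learn is that both sexes read low on this assembly, possibly because it is incomplete: about 0.74 for ewes and 0.42 for rams, against a theoretical 1.0 and 0.5. The output will show males, few females and a tight undetermined group, making the herd seem short of ewes.

That group is the ordinary females, and recovering them takes cutoffs based on the observed clusters, since more sequencing will not shift them. Plot every Rx, verify two modes nearly twofold apart, and draw two boundaries between them. Begin with XX when Rx minus 1.96 standard errors exceeds 0.65, and XY when Rx plus 1.96 standard errors is under 0.50. Leave other animals unassigned, and check the calls against any field records.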